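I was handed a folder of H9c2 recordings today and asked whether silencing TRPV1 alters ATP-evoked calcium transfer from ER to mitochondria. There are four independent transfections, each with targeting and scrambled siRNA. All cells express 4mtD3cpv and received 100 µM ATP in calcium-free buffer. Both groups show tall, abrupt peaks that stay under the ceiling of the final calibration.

Seeing TRPV1 makes me wonder about sensitivity. If I were chasing the trickle released by resiniferatoxin, I would want mito-R-GECO1, since that matrix rise can escape 4mtD3cpv. But the stimulus here is ATP, which drives a burst through IP₃ receptors, and both groups' peaks are plainly resolved. I will keep these data and the ratio's resistance to artifacts. I just need to measure background-corrected peak ratio minus resting ratio, average the cells within each transfection, and compare the two siRNAs as four pairs.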